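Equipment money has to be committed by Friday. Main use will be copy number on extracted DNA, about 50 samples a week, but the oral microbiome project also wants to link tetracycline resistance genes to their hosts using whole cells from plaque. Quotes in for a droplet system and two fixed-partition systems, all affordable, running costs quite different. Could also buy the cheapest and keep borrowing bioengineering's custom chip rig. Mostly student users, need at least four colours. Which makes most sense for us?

I'd buy the fixed-partition system with the lower running cost, provided it has four colours. It suits students and routine copy number, and you can develop the plaque work on the borrowed rig.

Before Friday, I'd do three things:

1. Compare five-year costs at 2,500 samples annually, including service and partly used plates.
2. Confirm roughly 20,000 partitions per sample if you need to distinguish higher copy numbers, such as five from six.
3. Ask vendors for evidence of intact bacteria loading and lysing in partitions, and get bioengineering's agreement on continued access. Ask whether their rig can load cells first and PCR mix afterwards. That would be a useful fallback if fragile plaque species lyse in the mix before partitioning, separating resistance genes from their hosts.

Choose droplets instead if host linkage becomes central and only that vendor can demonstrate it. Buy the cheapest only if it also wins on total cost. On any platform, plaque clumps can mimic linkage, so disperse them well and include a mixed-strain control.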